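Gait analysis is meant to grade motor ability in mice with compressed spinal cords. Yet the more capable group can take shorter steps and stand wider, probably because it is more sensitive to pain and moves guardedly. The ranking then comes out backwards.

Evolutionary biologists grade repeatability by dividing the mutated genes that populations share by all their mutated genes. Fleeting mutations private to one population swell only the denominator, so a treatment with many looks less repeatable. Each score responds to something besides its intended subject.

Exercise.

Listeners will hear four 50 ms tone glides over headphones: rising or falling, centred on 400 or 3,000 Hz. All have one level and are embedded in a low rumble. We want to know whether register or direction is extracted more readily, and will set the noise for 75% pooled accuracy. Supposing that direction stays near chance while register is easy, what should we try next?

Solution. The two scores group the same items differently, so an incidental property of the items can feed one score alone, and pass for the ability being tested.

Here that property is audibility, which stands where pain and fleeting mutations stood. Rumble should cover the low glides best. A listener who answers "low" on hearing no glide gains on register, but gains nothing on direction. We should suspect that register's lead is exaggerated. Unlike the mutations, unheard trials can't simply be filtered out afterwards, so change the stimuli.

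Identical sounds and noise don't make two judgements comparable. Before recalibrating, run a present/absent pilot with half the trials containing noise alone. Calculate the sensitivity index d′ for each listener and glide, at levels between floor and ceiling. Adjust each glide's level until detection is similar, retest, and use those levels for both judgements. Any lead due to silence should then shrink.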